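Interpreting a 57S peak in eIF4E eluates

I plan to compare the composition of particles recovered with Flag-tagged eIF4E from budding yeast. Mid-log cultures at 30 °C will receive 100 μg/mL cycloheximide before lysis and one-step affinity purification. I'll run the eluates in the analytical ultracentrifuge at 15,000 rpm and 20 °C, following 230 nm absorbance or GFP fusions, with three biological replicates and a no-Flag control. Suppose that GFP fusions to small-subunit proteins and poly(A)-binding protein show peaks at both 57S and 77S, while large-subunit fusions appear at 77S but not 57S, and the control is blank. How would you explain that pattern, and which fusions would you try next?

The natural reading is that 77S is a monosome on an mRNA carrying eIF4E and poly(A)-binding protein (Pab1), while 57S is a small subunit on such an mRNA without a large subunit. The mRNA and associated proteins would account for it sedimenting faster than a free 40S subunit. This resembles a 48S initiation complex before subunit joining. The blank control shows that recovery depends on tagged eIF4E, and the large-subunit signal at 77S shows that those fusions assemble and would be detectable.

That reading could be undone if 57S were debris from translating ribosomes that broke during lysis. However, the most likely damage, shearing or nuclease cleavage of polysomes, cuts the mRNA between ribosomes. It leaves intact 80S particles and tends to separate the cap from the poly(A) tail. To generate your pattern, a ribosome would have to shed its large subunit while leaving the small one on the message. Elongating ribosomes are stable in ordinary magnesium-containing buffers, and cycloheximide holds them in place. Splitting them generally takes magnesium depletion or puromycin with high salt, neither of which you describe. Breakdown is therefore an unlikely main source, whereas small subunits on capped mRNA are a normal stage of initiation.

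I would next try GFP fusions to eIF4G1 and eIF4G2, which bridge eIF4E and Pab1 and should appear in both peaks. Then try eIF3b (Prt1), an eIF2 subunit, eIF1 and eIF5. Enrichment of these at 57S relative to 77S would support a scanning or start-codon complex, while their absence would suggest a different state or loss of these factors during purification. eIF5B would probe the subunit-joining stage, and eEF2 would provide a comparison expected mainly with complete ribosomes.

The straightforward interpretation holds: 57S is best explained as an mRNA complex containing eIF4E, Pab1 and the 40S subunit, and the new fusions will help place it within initiation.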